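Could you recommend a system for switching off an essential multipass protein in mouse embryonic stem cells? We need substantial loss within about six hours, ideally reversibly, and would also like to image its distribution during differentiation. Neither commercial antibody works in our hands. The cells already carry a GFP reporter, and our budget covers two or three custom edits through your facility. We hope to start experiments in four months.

I'd use the AID2 auxin degron system, with mAID and HaloTag fused to the endogenous protein, plus a separate HA-only line to establish its location. Depletion usually takes a few hours and is reversible, while Halo allows imaging and in-gel detection without antibodies.

1. Choose a cytosolic terminus free of targeting motifs, since TIR1 cannot reach a luminal or extracellular degron. If neither end qualifies, try a poorly conserved cytosolic loop.
2. Tag both alleles, using a flexible linker and adding HA for blots. Make the HA-only knock-in in parallel with the same guide and homology arms. A bulky tag can sometimes strand most of a multipass protein in the ER or Golgi while enough reaches its destination for normal growth.
3. Use your third edit to insert CAG-driven OsTIR1(F74G) at Rosa26 or TIGRE to limit silencing.
4. Treat with 1 µM 5-Ph-IAA and sample at 0, 1, 3, 6 and 24 hours, with vehicle and treated parental controls. Follow washout for 48 hours, because recovery requires new synthesis.
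5. Stain both lines for HA and ER and Golgi markers across differentiation. If they agree, image alongside GFP after labeling with 100 to 200 nM JF646 Halo ligand for 30 minutes. Otherwise, provisionally trust HA-only for location. The degron line still serves for depletion if it is healthy untreated and untagged cDNA rescues it.

Four months is feasible but tight at six to eight weeks per edit. Keep two or three karyotypically normal clones and recheck depletion after differentiation.

If time matters most, FKBP12(F36V)-Halo with 500 nM dTAGV-1 skips the TIR1 edit, though it needs the same location check and washout is often slower. You can also try HaloPROTAC3 on your tagged clones while the TIR1 edit is underway.

For gels, warm samples at 37°C, since boiling aggregates many multipass proteins.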